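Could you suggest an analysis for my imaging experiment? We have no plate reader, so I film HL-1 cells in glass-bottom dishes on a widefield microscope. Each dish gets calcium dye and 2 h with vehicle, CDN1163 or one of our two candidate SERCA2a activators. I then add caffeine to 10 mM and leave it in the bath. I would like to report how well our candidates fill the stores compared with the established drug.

Make vehicle your 100%. Divide each dish's baseline-subtracted peak by the session's vehicle mean and multiply by 100. Film for about three minutes, and measure how long every transient takes to lose half its height after peaking.

With caffeine present, that fall mostly reflects Na⁺/Ca²⁺ exchange, so marked slowing suggests an off-target action. Cleaner activators should take a few seconds, whereas high CDN1163 doses can take tens of seconds, possibly inflating the peak too. Use CDN1163 only to show that the cells respond. The evidence is narrow, so verify the slowing on your microscope.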